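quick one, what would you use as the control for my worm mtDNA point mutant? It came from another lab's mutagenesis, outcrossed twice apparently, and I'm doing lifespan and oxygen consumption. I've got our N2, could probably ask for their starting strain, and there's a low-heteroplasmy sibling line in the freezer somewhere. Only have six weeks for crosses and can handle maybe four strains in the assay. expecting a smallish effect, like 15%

I'd use their starting strain's mtDNA in your N2 nuclear background, and backcross the mutant to match. Two outcrosses leave about a quarter of the unlinked mutagenesis mutations, which could easily shift lifespan by 15%, so neither N2 nor their starting strain is a good control as things stand.

Request the strain and thaw the sibling today, and start crossing the mutant now. Cross hermaphrodites to your N2 males every generation, since mtDNA is maternal. Six rounds take about four weeks at 20 °C, leaving time for genotyping and expansion. Use plates with roughly half male progeny to be confident of mating, and measure heteroplasmy in each mother after she lays.

My four strains would be two independently backcrossed mutant lines, the backcrossed starting-strain line and the backcrossed low-heteroplasmy sibling. Agreement between the mutant lines argues against leftover nuclear mutations. The sibling tests dose and probably shares any other mtDNA changes, provided its load stays low. If their strain is slow to arrive, or its mtDNA sequence matches your N2, just use N2 in that slot. Sequence the mutant's whole mtDNA too, because backcrossing won't remove mitochondrial passengers.

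For a 15% effect, start about 100 worms per strain in each of three independent lifespan runs, scored blind, and avoid FUdR if you can. For oxygen consumption, use six to eight wells per strain on at least three days, normalised to protein or body size. Match by developmental stage, such as L4, because mitochondrial mutants often grow slowly. Freeze the finished lines and recheck heteroplasmy in every assay population.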